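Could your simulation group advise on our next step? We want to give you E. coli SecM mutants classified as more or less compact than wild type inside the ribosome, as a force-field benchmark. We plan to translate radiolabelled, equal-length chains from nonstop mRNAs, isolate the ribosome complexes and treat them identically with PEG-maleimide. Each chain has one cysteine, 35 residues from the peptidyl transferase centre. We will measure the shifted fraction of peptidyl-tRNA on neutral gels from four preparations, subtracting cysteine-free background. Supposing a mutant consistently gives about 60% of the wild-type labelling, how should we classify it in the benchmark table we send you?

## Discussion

The usual reading would be that less labelling means more compact. At 35 residues, an extended chain puts its cysteine around the tunnel's mouth, and compaction pulls it back out of reach of PEG-maleimide. Before adopting that, I want to see what else could give 60%.

Cysteine-free subtraction deals with labelling elsewhere, and neutral gels preserve the tRNA linkage. Scoring only peptidyl-tRNA excludes released chains, equal lengths should keep the cysteine the same number of residues from the transferase centre, and four consistent preparations make noise unlikely. I'd believe the difference.

Converting it into chain length, though, assumes that the surroundings stay the same, and SecM makes that doubtful. It arrests translation by engaging the tunnel's RNA and the constriction near protein uL22, altering the conformation of ribosomal nucleotides as it does so. A mutation can change those contacts, and with them how the chain lies against the wall and possibly the room available to a bulky reagent. The cysteine could then face the wall or be harder to reach at the very same depth. Maleimide also reacts with the thiolate, so moving closer to negatively charged RNA could slow labelling without any shortening.

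Are such effects large enough? If labelling is far from saturation, your result needs less than a twofold rate change, equivalent to a thiol pKa shift of only about 0.2 units. That is easily plausible, and identical treatment wouldn't remove it. I can't say which explanation is right, but I'm confident that one site cannot distinguish them, and a wrong label could penalize a correct force field.

Please enter it as "reduced labelling at position 35, compaction undetermined", with the ratio and its uncertainty, and leave it out of the binary scoring. Your next step should be a more direct distance comparison with wild type, such as FRET between two positions within the chain, before assigning a class.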